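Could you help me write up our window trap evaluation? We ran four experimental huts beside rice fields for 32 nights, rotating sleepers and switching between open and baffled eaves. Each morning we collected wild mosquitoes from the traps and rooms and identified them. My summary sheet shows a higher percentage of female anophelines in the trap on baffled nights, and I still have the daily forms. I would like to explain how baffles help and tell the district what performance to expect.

Go back to the daily forms before you write that baffles help. A trap's share can gain around 20 points while its catch stays flat or falls, simply because fewer mosquitoes are found in the room. Baffles may hinder entry as well as exit, and neither rotation nor a significant difference in percentages separates those effects.

First, tabulate the trap count T, the room count R and T+R per hut-night for each configuration. Keep anophelines and culicines apart, since they may respond differently.

Next, estimate the baffled-to-open ratio of each count with a confidence interval, for example by negative binomial regression allowing for hut, sleeper and date. The ratio for T matters most, because it answers whether the trap caught more.

Then break down the change in T/(T+R). Its pooled odds ratio equals the trap ratio divided by the room ratio, so halving R doubles the odds without one extra capture.

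Let that pattern choose your wording. If T is similar or lower and R falls, write, "The share rose because fewer mosquitoes were found in the room, with no demonstrated increase in capture." A smaller total despite blocked exits suggests restricted entry, but call that only possible, as you did not measure entry. If T rises while the total holds or grows, diversion is plausible. Wide intervals may leave a real gain open.

Treat any percentages against control huts the same way, because baffling the controls changes that denominator too. Give the district the figure for the eaves most like those of local houses, noting that it excludes uncounted escapees.

The evidence that baffles reduce entry is limited and other labs report mixed results, so use your own totals to check whether it holds at your site.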